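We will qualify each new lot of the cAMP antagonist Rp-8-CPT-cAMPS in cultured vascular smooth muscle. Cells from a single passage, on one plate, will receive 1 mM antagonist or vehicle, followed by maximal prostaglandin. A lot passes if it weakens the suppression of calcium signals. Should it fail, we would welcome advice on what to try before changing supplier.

Review: Drift between cultures is the usual suspect, but your shared passage and plate exclude it.

However, you judge inhibition by a distant effect under full stimulation. Where capacity exceeds need, a substantial loss goes unseen. A poorly colonising Borrelia mutant can match its parent in immunodeficient mice, probably because bacterial numbers approach a limit.

Your limit is maximal calcium suppression, probably sustained by one small pool of protein kinase A (PKA). You would underestimate inhibition and reject good lots.

Try a PKA-substrate blot next, because bulk phosphorylation does not share the function's reserve. Stimulate with prostaglandin or 8-Br-cAMP at doses giving similar bands, with and without antagonist, and compare increases over basal. An active lot should abolish the analog's effect and partly reduce prostaglandin's, even with maximal calcium suppression intact. For functional confirmation, run full prostaglandin curves and look for a roughly threefold rightward shift.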